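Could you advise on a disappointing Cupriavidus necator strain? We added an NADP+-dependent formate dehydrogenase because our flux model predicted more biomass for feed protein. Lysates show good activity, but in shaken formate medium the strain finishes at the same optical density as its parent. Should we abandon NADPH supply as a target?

Final density reflects an enzyme's benefit minus its cost. Formate inhibits respiration, and extra NADPH may push reactive oxygen species high enough to cancel the gain.

Grow three clones of each strain with 10 mg/L butylated hydroxytoluene or matched solvent, lowering the dose if the parent suffers. Divide the engineered-to-parent biomass ratio with antioxidant by that ratio without it. Keep the construct if this quotient convincingly exceeds one and the protected engineered strain beats the protected parent.

Evidence comes from one yeast lineage and other labs' findings vary, so measure reactive oxygen species in your bacterium too.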